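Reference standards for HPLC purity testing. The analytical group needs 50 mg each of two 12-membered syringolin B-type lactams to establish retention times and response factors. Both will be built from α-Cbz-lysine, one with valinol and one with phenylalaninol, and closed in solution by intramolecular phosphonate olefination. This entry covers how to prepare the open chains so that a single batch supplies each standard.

1. Reductively aminate the lysine ε-amine with 2,4-dimethoxybenzaldehyde, acetic acid and NaBH₃CN in methanol. This dimethoxybenzyl (Dmb) group lifts closure yields from around 20–60% to 80–90%.
2. Phosphonoacetylate that nitrogen next. The order matters because step 1 needs a free amine.
3. Couple the unsubstituted amino alcohol. The two amides are not equivalent sites: Dmb beside the aldehyde stops closure in at least one phenylalaninol-derived precursor.
4. Oxidize, cyclize, and remove Dmb and Cbz together with TFA/thioanisole, since both have served their purpose. Use this route for both standards.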